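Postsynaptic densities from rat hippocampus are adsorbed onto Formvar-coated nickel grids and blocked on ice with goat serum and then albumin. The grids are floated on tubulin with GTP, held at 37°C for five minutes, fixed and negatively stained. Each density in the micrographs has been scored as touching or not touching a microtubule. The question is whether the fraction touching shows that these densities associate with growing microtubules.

The film was blocked near 0°C but met microtubules at 37°C. Cold-blocked Formvar can still hold microtubules, possibly because warming exposes unblocked sites.

A density therefore scores positive either through association or because a microtubule stuck beside it. If these events are independent, with probabilities a and c, the observed fraction is f = a + (1 − a)c. Even with no association, f equals c, which rises with the amount of stuck polymer. So c must be lowered and then estimated.

Lowering it calls for blocking protein while the film is warm, which plain buffer cannot supply. On fresh grids, follow the cold blocks with a rinse and 15 minutes at 37°C on 10% goat serum containing 1:100 protease inhibitors. Rinse again and add tubulin.

The evidence is largely qualitative, so first count microtubules per random field on sample-free grids that are unblocked, cold-blocked or blocked at both temperatures. Extend the warm block unless the last are nearly bare. Then estimate c with similarly sized, identically blocked latex beads. Contact above that level supports association.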